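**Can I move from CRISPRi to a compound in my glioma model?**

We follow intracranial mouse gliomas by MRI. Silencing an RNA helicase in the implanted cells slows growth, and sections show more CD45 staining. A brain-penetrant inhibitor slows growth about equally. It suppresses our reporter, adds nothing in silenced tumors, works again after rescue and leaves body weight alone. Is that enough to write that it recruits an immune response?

**Accepted answer**

Not yet. CRISPRi touches only the glioma, while your compound also reaches leukocytes and marrow. A drug can pass all your controls and still empty a tumor of immune cells. Acriflavine, for instance, can slow tumors as Ago2 deletion does while roughly halving the infiltrate that deletion enlarges.

Look up whether your compound harms dividing cells. Then run drug against vehicle, and silencing against control guide, in both normal and Rag2-deficient mice. For each pair, calculate R = mean MRI volume with intervention / mean control volume, and test the intervention-by-host interaction on log volumes. If R rises toward 1 without T and B cells for silencing but stays low for the drug, they work differently.

Also count CD45+ cells per milligram around dosing day five, before sizes diverge much, and again later. If counts drop, examine blood, spleen and treated silenced tumors.

Make your claim only if immune dependence and direction of infiltration both match. Evidence for such reversals is narrow and labs disagree, so let your own gliomas decide.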